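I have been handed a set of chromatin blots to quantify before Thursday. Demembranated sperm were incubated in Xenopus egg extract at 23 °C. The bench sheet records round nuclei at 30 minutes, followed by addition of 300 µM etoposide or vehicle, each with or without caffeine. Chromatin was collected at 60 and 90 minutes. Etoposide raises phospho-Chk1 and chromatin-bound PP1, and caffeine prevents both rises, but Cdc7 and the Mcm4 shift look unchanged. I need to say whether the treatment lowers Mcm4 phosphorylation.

Can I compare these lanes directly? I would hesitate if etoposide had gone in with the sperm. It then traps topoisomerase II on decondensing chromatin, leaving small nuclei with less Cdc7 regardless of checkpoint activity. But the sheet puts the drug at 30 minutes, after nuclei had formed. Every sample assembled under the same conditions, so the ordinary comparison with vehicle is right.

I will split each Mcm4 band into equal upper and lower halves, calculate 100 × upper signal / total signal, and compare treatments within each collection time. The phospho-Chk1 blot already tells me that the checkpoint was active.

An unchanged shift makes sense, because Cdc7 normally adds phosphate faster than the recruited PP1 removes it. If the numbers agree with my impression, I will report checkpoint activation without a detectable fall in Mcm4 hyperphosphorylation.

Results from other labs are mixed, and an extract with little Cdc7 might behave differently. I will check that our replicate blots agree before writing the summary.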